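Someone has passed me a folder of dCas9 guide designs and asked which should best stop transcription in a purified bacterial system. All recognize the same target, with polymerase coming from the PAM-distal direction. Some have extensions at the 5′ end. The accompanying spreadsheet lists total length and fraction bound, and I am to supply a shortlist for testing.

A read-through event happens when polymerase reanneals the DNA and unseats the guide from its 5′ end. Neither length nor fraction bound captures that, so I will sort by what each extension pairs with. Short inverted repeats that bind the displaced strand go first, because they bridge the bubble. Plain guides come next. Unpaired extensions go last, as a free tail probably helps initiate RNA–DNA separation. That last placement has only slight experimental backing, so I will measure one guide from each class under matched conditions.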